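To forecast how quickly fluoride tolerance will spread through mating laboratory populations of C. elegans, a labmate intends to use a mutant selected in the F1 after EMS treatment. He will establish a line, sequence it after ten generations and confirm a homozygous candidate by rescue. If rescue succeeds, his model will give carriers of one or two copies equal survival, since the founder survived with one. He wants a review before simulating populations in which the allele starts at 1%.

The forecast depends most on heterozygote survival, which this plan never measures. With outcrossing, a rare allele occurs largely in heterozygotes. Treating a recessive allele as dominant therefore predicts far too rapid an initial rise.

The founder's survival does not supply the missing value. On excess iodide, C. elegans heterozygous for certain pairs of recessive mutations survive although each single heterozygote does not. A line can then fix one mutation and drop the other, leaving a convincing rescue and an incomplete account of the founder. Support for that loss comes from one isolate whose linked founder mutations were inferred, so it is an open possibility for fluoride.

The work should be revised as follows.

1. Preserve and sequence the earliest unbackcrossed descendants. Keep heterozygous calls, however uniformly the line breeds.
2. Cross the line to wild type and score verified heterozygotes of the founder's sex at the original fluoride dose. No survival directs the search for a partner to the early stock. Any survival leaves two explanations, true dominance or a partner still in the line.
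3. Separate these by recreating the candidate with CRISPR in a clean background. Measure survival with zero, one and two copies. A recessive allele will protect only the last group.
4. If one copy fails to explain the founder, map the trait and knock down each candidate in the interval, heterozygous ones included, by RNAi in wild type. Score fluoride survival.
5. Compare the proposed double heterozygote with both single heterozygotes, holding lethal alleles over a balancer. If the experimental populations will carry both mutations, model both loci, with their linkage and any lethality.

He should postpone the simulations until step 3 is complete, found the populations with the recreated allele, and replace the assumed equal survival with the three measured values.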